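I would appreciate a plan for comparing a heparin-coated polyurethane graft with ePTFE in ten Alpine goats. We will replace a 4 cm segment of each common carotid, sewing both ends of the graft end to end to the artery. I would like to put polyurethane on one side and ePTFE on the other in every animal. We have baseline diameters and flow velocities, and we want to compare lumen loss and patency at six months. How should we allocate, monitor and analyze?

Your measurements will reflect both the material and the goat carrying it, including its vessel size, clotting tendency and healing response. Placing both materials in one animal removes much of that shared variation.

Operating on both sides of a goat's neck becomes a drainage hazard when the grafts empty into the jugulars. Both veins can then stenose within about four weeks and cause brain edema, which is why one graft is preferred in that model. Yours run from artery to artery. There is no venous anastomosis and both jugulars stay intact, so go ahead with pairing.

1. Randomize five goats to polyurethane on the left and five to polyurethane on the right. Balance which material goes in first.

2. Keep graft dimensions, suturing technique and antithrombotic treatment consistent. Restore flow through the first carotid before clamping the second.

3. Agree on the usual humane endpoints with your veterinarian, including the postoperative neurological checks appropriate to any carotid surgery.

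4. Perform duplex ultrasound after surgery, at one week and then monthly. Record patency, lumen diameter and velocity at both anastomoses and mid-graft.

5. At explant, section both junctions and the graft body to distinguish thrombus from neointimal growth. Give any early death a full necropsy, including the brain.

6. Subtract ePTFE lumen loss from polyurethane lumen loss within each goat, and report the mean difference with its confidence interval. Compare patency with an exact McNemar test, recognizing that ten pairs give little power for a yes-or-no outcome. Account for every implant, including those in animals lost early.

Reports of the jugular problem are few and mixed even for shunts. You can confirm normal veins during your routine scans, but that concern gives you no reason to abandon the within-animal control or order extra goats.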